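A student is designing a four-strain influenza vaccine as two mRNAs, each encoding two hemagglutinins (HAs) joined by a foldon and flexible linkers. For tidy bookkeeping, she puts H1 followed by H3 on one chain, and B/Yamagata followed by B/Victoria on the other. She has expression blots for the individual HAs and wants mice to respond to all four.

Approving this layout would wrongly assume that B/Victoria HA works equally well in second place.

**Which response is at risk?** Hemagglutination inhibition titers against B/Victoria may be poor, because an upstream antigen, even another B HA, can weaken them.

**Would extra foldons help?** Repeated foldons are workable, but neither they nor long linkers make positions interchangeable.

**What should she build?** Each chain should run signal peptide, one B HA, linker-flanked foldon, then one A HA. Evidence is limited, so she should check all four titers against separately encoded controls.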